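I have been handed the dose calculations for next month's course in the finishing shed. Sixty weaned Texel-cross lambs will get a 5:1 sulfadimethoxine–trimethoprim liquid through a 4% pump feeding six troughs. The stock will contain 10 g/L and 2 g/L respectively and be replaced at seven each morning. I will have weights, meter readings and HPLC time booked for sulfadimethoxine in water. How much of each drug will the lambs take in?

My first instinct is to measure sulfadimethoxine and divide by five, but that could put trimethoprim more than ten times too high. Pumped stock can deliver nearly all its sulfadimethoxine and little of its trimethoprim while looking perfectly mixed. That is known for one product and water system, at just my stock strength and pump setting.

So I need both assays, against targets of 400 mg/L sulfadimethoxine and 80 mg/L trimethoprim. I'll sample several troughs just before seven, then at 08:00, 11:00, 15:00 and 19:00 daily. Measured concentration times litres drunk, summed over the day and divided by total lamb weight, gives each dose. Without its own assay, trimethoprim gets entered as not determined.

My stock holds five times what plain water dissolves, so precipitation is the likely route of any loss, though I can't exclude binding to pipes or biofilm.

Would better delivery even help? Probably not, as swallowed trimethoprim hardly reaches a weaned lamb's blood. I'll book both assays today and suggest sulfadimethoxine alone at 10% to our vet.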